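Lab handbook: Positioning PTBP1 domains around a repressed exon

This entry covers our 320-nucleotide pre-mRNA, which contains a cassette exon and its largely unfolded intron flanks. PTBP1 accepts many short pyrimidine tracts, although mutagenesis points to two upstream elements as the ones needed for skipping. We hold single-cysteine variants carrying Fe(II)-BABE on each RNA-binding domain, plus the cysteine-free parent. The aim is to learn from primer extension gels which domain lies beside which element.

The customary reaction contains only purified protein and RNA, to avoid radical scavengers. Unfortunately, bare pre-mRNA exposes many weak sites where the conjugate also cuts.

1. Heat RNA briefly to 95°C and snap cool to disrupt aggregates. Use 0.1 µM in 20 mM HEPES-KOH (pH 7.4), 100 mM KCl and 2.5 mM MgCl₂.
2. **Include 9% splicing-competent nuclear extract**, with 1 mM ATP and 20 mM creatine phosphate. Extract proteins probably mask weak sites, which can outweigh scavenging.
3. Try 0.9 and 1.2 µM conjugate, because doses that saturate bare RNA may fall short here.
4. Allow 30–45 minutes at 30°C for binding, then chill for 5–10 minutes.
5. Generate radicals with 5 mM fresh ascorbic acid and 0.025% H₂O₂ for 10 minutes on ice.
6. Quench with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Recover RNA for primer extension.
7. Normalize to invariant bands, then divide by mock-conjugated parent in extract to account for background. Ratios of 2 or more are strong; replicate those of 1.2–2, which fluctuate.

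Support is qualitative and from one system, so include extract-free lanes and keep whichever condition reproducibly gives higher ratios.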